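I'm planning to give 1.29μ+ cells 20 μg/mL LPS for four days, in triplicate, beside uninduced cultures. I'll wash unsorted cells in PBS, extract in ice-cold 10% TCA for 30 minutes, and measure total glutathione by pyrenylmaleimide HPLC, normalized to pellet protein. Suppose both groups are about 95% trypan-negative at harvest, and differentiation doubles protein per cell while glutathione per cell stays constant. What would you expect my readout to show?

Your readout is the fluorescence of the glutathione adduct divided by the amount of acid-precipitated protein, so it responds to a change in either quantity. Cell number cancels out. Provided your total-glutathione procedure includes the usual reduction and neutralization before labeling, a shift between GSH and GSSG will not affect it. If differentiation changed neither glutathione nor protein per cell, the two groups would read the same.

Dying cells could lower the ratio, because they leak glutathione while still contributing protein, and that is a fair concern in unsorted cultures after four days of LPS. But with about 95% of cells excluding trypan blue, even completely emptied dead cells would lower it by only about 5%, and similarly in both groups. To mimic a twofold fall, roughly half the protein in the induced sample would have to come from glutathione-free cells or debris. Trypan blue misses some early apoptotic cells and fragments, but a hidden burden that large is unlikely in washed cells with this viability.

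Residual serum protein could also enlarge the denominator. If it were substantial and similar in both groups, it would shrink the apparent difference. The PBS wash should leave it a minor contribution beside a normal cell pellet, so I would not expect it to alter the result either.

You should see about half as much total glutathione per milligram of protein in the LPS-treated cultures as in the uninduced ones. That is a real fall relative to protein, caused entirely by the doubling of protein per cell, and it does not mean that the cells have lost glutathione or become more oxidized. If you count the cells going into each extraction and also report glutathione per cell, that figure should be level between the groups.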